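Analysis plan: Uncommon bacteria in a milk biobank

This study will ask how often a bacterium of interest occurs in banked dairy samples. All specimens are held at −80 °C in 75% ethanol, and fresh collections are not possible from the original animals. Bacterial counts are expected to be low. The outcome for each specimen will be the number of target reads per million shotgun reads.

We will apply HostZERO depletion to drained pellets resuspended in PBS, before bead beating. Total extracts yield almost entirely host reads, whereas selective host lysis can reveal scarce bacteria even after ethanol storage.

Because support comes from a single species and kit, we will first process split samples both ways, including unspiked milk and milk spiked before preservation. Depletion will be retained if it increases target reads per million to well above background. Gains in Pseudomonadaceae will be checked against sequenced blanks from each kit, since reagents can supply that DNA.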